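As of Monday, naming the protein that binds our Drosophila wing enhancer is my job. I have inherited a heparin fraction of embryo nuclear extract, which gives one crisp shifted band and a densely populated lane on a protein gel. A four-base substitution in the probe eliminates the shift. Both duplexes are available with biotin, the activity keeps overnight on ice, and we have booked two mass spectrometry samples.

Ordinarily I would compare one wild-type pull-down with one mutant pull-down, but sticky proteins could bury my factor while some of it leaks into the control. So I'll cross the beads. Half the fraction goes on mutant beads, and its supernatant goes on fresh wild-type beads. The other half meets wild-type beads first, then fresh mutant beads. Both halves get precleared, and the control loses the factor. Evidence for this is slim, so I'll verify by gel shift that only wild-type beads deplete activity. Then I'll compare second-round eluates, ranking by spectra and distinct peptides.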